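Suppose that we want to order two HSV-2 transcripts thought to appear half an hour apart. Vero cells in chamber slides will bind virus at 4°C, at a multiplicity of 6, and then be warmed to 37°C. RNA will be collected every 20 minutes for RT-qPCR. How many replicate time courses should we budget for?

Uninfected cells are the obvious concern, but this dose should leave fewer than 1%. The less obvious assumption is that a shared start produces a shared schedule. When individuals pass through later steps at different speeds, they drift apart, and pooled measurements smear their transitions. Replication estimates that smear more precisely without removing it.

Here the cold aligns entry, while transcription lies several steps beyond. In the related HSV-1, expression begins over roughly three hours, and remains scattered even when nuclear entry is synchronized, probably because much variation arises inside the nucleus. If HSV-2 behaves similarly, successive transcripts could give overlapping curves and be judged simultaneous.

Before choosing a replicate number, therefore, test what helps HSV-1. Shifting to 39°C narrows its onset most, and a multiplicity of about 20 brings the median cell closer to the earliest. Neither benefit can be assumed for HSV-2. Bind at that dose for one hour at 4°C, wash once with cold PBS, and warm parallel slides rapidly to 37°C or 39°C. Image a reporter every ten minutes in a few hundred nuclei per well, and compare interquartile ranges of onset. If 39°C narrows the range, confirm with a native gene, then estimate replication from pilot time courses at that temperature, with matched mocks.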